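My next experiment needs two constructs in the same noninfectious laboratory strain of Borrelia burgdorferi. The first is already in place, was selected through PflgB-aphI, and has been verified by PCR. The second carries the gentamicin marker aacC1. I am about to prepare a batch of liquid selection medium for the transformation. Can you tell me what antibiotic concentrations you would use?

Cells carrying PflgB-aphI can need about four times the usual amount of gentamicin to stop growing, roughly 80 µg/mL instead of 20. The standard 40 µg/mL can therefore let your untransformed strain through. Use 200 µg/mL kanamycin with no less than 80 µg/mL gentamicin, which aacC1 cells tolerate easily. These values may differ between backgrounds, so before making the batch, test your marked strain in twofold gentamicin dilutions beside unmarked and aacC1 controls. Pick a dose that fully inhibits it while the aacC1 control grows freely, and run a no-DNA culture throughout selection.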